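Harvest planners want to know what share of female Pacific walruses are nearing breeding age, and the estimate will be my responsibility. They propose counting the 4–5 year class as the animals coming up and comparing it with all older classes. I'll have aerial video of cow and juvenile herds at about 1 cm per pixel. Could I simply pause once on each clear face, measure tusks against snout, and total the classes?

That total would probably promise more upcoming breeders than there are. Animals put at 4–5 from a first still tend to read young, as do those put at 6–9 and 10–15. I suspect tusk tilt, but whatever the reason, about a third of eight-class ages shift on a frame as good or better.

So I'll step through each clip and measure where the tusks are most nearly at right angles to my view. I'll also propose groups of 0–2, 3–5 and 6+, which disagree between frames only about once in twenty.

Unfortunately, the planners care about the very boundary that stays weak. Around three in ten animals first called 3–5 move into 6+. I wouldn't bank on that exact rate, so I'll tally the moves in our footage. Even my best frames can't cleanly separate 4–5 from 6–9, whose ratios overlap by about half.

I'll give them the best-frame 3–5 share, explain the overlap, and advise against raising the harvest on a small apparent surplus.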